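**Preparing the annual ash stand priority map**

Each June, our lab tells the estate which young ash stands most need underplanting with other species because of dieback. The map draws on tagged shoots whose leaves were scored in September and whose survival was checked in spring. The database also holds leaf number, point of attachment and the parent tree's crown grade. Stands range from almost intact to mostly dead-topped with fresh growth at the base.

The usual approach is to average all shoots in a stand, which can give devastated stands low priority. Their living shoots are often vigorous collar sprouts, which can stay largely green and survive winter while the crown dies.

1. Mark shoots bearing over 20 leaves and check their origin, because these are the likeliest to dilute damage scores.
2. Graph necrosis and mortality by leafiness and origin within each stand and year. The threshold rests on sparse evidence, and weak sprouts may behave differently.
3. Enter deaths from girdling below the year's growth as missing, since the shoot's own leaves may not be responsible.
4. Map ordinary-shoot mortality and list vigorous shoots separately, so that stands are compared on similar growth. Surviving sprouts that make up a quarter of the tags would lower a pooled rate by a quarter.
5. Display crown grades too, and use them where no ordinary shoots remain, so that ruined stands stay visible.
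6. Redraw the map with every shoot included, to reveal which priorities depend on the sampling.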